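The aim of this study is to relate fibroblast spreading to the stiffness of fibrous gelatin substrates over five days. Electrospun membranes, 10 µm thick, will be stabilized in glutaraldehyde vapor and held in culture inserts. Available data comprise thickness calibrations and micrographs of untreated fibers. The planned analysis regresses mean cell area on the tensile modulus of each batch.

**Preparation.** The regression requires substrates that remain fibrous. Humid crosslinking vapor can fuse unprotected gelatin, confounding stiffness with topography. Gelatin will therefore be spun onto approximately 175 µm of polyvinylpyrrolidone (PVP) fibers, which appear to absorb moisture and spare it. Intact stacks will spend 90 minutes over 25% glutaraldehyde in a closed chamber within a fume hood, with chamber volume and mat area fixed. After dry mounting, gelatin upward, they will be immersed to remove PVP, quenched for four hours in 2 M glycine, washed twice and equilibrated.

**Acceptance.** Both faces will be imaged before immersion, and about 100 gelatin fibers will be measured before and after exposure. Batches qualify if these remain distinct and unthickened. A film on the PVP face is expected and does not justify exclusion. Because the benefit has not been quantified, the first run will include gelatin alone.

**Analysis.** Only moduli measured wet, after PVP removal, will enter the regression. Dry stacks can read ten thousand times stiffer, or more, than the membrane that cells encounter.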